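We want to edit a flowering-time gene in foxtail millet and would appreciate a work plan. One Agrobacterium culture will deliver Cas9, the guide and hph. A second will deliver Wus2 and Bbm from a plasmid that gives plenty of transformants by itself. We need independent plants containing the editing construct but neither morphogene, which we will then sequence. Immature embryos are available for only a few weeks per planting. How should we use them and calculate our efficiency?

Spend the first harvest finding out whether your plasmid works as a helper. Its success alone does not show that it can support cells receiving only the editing construct. In the sorghum genotype RTx430, limited evidence shows an Axig1:Wus2 vector failing in just that way, while pGL190, which expresses both morphogenes from PLTP, works. Helper performance in foxtail millet with an editing construct is not established, so treat pGL190 and these sorghum conditions as starting points to check.

1. Put the vectors separately into thymidine-auxotrophic LBA4404 carrying an accessory virulence plasmid. Adjust each suspension to OD550 0.7, with 200 µM acetosyringone and 0.005% Silwet.
2. Prepare two mixtures, each with nine volumes of editing culture and one of helper, using yours in one and pGL190 in the other.
3. Share one embryo batch between the mixtures and controls of each culture alone. This is the essential step, because separate harvests would confuse helper performance with embryo quality.
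4. Infect for five minutes. The sorghum procedure uses 1.5–2 mm embryos, so confirm the suitable stage in your species. Co-cultivate in the dark at 24°C for seven days and rest for seven more.
5. Mature on 20 mg/L hygromycin, then root on nonselective medium.
6. Test by PCR for Cas9, hph and Bbm, dropping escapes and carriers. In sorghum, expect a third to a half of trait-positive plants to carry morphogenes.
7. Use adaptor-ligation PCR, with a wild-type background control, to distinguish plants from one embryo.
8. Calculate efficiency as 100 times the independent, morphogene-free events divided by embryos infected. Sequence the target and report editing separately.

Two failures would call for a look at delivery, selection, embryos and the editing construct before the promoter. If your plasmid performs as well as pGL190, keep it. If only pGL190 yields events, give it the next planting.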